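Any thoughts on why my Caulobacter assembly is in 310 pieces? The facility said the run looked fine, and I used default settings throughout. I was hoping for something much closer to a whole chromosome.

My best bet is a read or assembly problem, assuming this is Illumina data. Caulobacter is about 67% GC, and some library preps, particularly Nextera XT, leave coverage gaps in GC-rich DNA. Short reads won't normally close the chromosome because they can't span repeats, but a good run should give roughly 20 to 100 contigs for a genome of 4 to 5.5 Mb.

First, run QUAST and count only contigs over 500 or 1,000 bases. If a few dozen hold nearly all the sequence, your assembly is fine and the rest is mostly debris. Otherwise, map the reads back, plot each contig's depth against its GC content, and run CheckM2.

Average depth below about 30x means you need more reads, ideally 60 to 100x. Good average depth that collapses at GC-rich contig ends points to library bias, which calls for a new, preferably PCR-free library. An oversized assembly, a second cluster on the plot or contamination above 5% suggests another organism. You can filter out a minor, unrelated contaminant, but for a substantial mixture, restreak on PYE and extract again. If depth is ample and even, trim adapters with fastp and try Shovill or SPAdes in isolate mode, downsampling to about 100x.

For a whole chromosome, you'll need long reads regardless, so I'd spend any further money there. Get about 50 to 100x of nanopore data, assemble with Flye, and polish with your existing reads using Polypolish. This usually gives a closed chromosome plus any plasmids, often for around $100 to $200 commercially. PacBio HiFi is also excellent if your facility offers it. Extract the DNA gently, without bead beating or vortexing, since the reads need to span rRNA operons of about 5 to 6 kb.

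If you only need gene content or a phylogeny, the current draft may already do, provided it's over 95% complete and uncontaminated.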